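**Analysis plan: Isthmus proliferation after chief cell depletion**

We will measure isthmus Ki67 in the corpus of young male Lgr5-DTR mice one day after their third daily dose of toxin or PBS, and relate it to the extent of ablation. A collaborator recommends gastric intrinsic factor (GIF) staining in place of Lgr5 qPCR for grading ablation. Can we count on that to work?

Yes, GIF staining reliably reports chief cell loss at this harvest, although it does not show that all Lgr5+ cells are gone. Lgr5 mRNA can remain level despite that loss, which would make depleted animals look intact and distort the proliferation analysis. Since the transcript result varies by lab, we will check qPCR against GIF and H&E in at least three animals per arm. We will score upright glands blind, calculate depletion as 1 − (GIF+ cells per gland ÷ PBS average), and plot each mouse's isthmus Ki67 against that value.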